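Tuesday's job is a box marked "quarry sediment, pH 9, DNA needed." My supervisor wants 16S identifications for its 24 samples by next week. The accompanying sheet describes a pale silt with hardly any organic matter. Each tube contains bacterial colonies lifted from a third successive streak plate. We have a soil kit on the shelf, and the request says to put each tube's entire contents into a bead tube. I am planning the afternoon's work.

I should bead-beat each sample whole, just as requested. These are colonies from repeated streaking, so the silt was left behind several plates ago.

I would plan differently if the tubes held the silt itself. Mineral solids present during lysis can reduce DNA yield by more than their attached bacteria raise it, even within the kit's loading limit. Adsorption and shielding are possible explanations. Experience varies from lab to lab, so I would check by spiking intact cells and comparing recovery from a washed-off cell pellet with and without the solids returned.

With colonies, there are no solids to return, and the quarry's pH has no bearing on what happens in my lysis buffer. A separation step would simply waste cells.

This afternoon I will suspend each sample in lysis buffer, stay within the recommended biomass, and beat, bind, wash and elute according to the kit. I will include one extraction blank. After checking DNA concentrations, I will amplify the 16S genes with positive and no-template controls and send the products for sequencing.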